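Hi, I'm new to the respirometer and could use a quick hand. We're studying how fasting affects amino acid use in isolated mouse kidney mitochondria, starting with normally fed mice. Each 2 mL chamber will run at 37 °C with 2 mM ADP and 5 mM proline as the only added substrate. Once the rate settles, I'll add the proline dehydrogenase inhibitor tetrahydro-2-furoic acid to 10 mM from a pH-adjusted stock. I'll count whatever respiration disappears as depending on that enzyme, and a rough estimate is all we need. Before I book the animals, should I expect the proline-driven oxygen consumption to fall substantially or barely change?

The size of the fall depends on how much respiration passes through proline dehydrogenase and how effectively the inhibitor competes with proline. Kidney is well supplied with this enzyme, and fasting is not required for its expression. Mitochondria from fed mice should therefore give a measurable rate with 5 mM proline and saturating ADP. The absence of malate does not prevent this, because the enzyme passes electrons directly to ubiquinone.

One route to a small response would be substrate outcompeting the inhibitor. For illustration, take a proline Km of 3 mM and an inhibition constant of 1 mM, and suppose that the reagent is racemic, giving 5 mM of the more active form. The rate falls from 5/8 to 5/23 of its maximum, a loss of about 65%. These constants are assumptions, but even threefold weaker binding gives a loss near 40%. Restricted entry into the matrix could lessen the effect, although a small monocarboxylic acid at 10 mM is unlikely to be excluded.

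A second route would be respiration on other fuels. Endogenous substrates are limited in washed mitochondria and run down in the presence of ADP. Glutamate formed from proline can contribute, but its supply also depends on the inhibited enzyme, so its loss belongs within the stated definition.

Conversely, a fall could occur without specific inhibition. Acidification is addressed by the adjusted stock, and ADP exhaustion is unlikely at 2 mM during a short run at these modest rates. Minor effects on other enzymes would scarcely alter a rough estimate when proline is the only added fuel.

Expect proline-driven oxygen consumption to fall substantially, probably by half or more, though not necessarily to zero. Confidence is high in a clear fall and moderate in its size. The animals can be booked for the protocol as described.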